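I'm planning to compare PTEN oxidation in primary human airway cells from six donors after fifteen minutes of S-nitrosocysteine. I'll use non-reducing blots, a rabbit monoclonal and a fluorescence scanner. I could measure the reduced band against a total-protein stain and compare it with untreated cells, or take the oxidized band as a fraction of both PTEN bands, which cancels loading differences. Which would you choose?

The second option asks a single reagent to see two chemical states equally well. Whenever a label favours some members of a population, totals come out short, and a change of type resembles a disappearance. In mouse brain, for instance, the marker S100B labels nearly all astrocytes at the middle of one fibre tract but misses many at its sides, so counts there read low.

Your overlooked population could be oxidized PTEN. After S-nitrosocysteine, its signal can vanish from rat smooth muscle blots, probably because the monoclonal's binding site is masked. That is only a suspicion for your cells, but it would remove protein from both the top and bottom of the fraction, making responsive donors look resistant.

So take the first option. With R as the reduced band divided by total protein, report 100 × (1 − R treated/R untreated). Then establish what the loss means by giving matched aliquots vehicle, 20 mM DTT or 20 mM ascorbate for 30 minutes at 25°C, protected from light. DTT should bring treated samples up to the level of DTT-treated controls. If it does and ascorbate doesn't, you have support for a disulfide.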